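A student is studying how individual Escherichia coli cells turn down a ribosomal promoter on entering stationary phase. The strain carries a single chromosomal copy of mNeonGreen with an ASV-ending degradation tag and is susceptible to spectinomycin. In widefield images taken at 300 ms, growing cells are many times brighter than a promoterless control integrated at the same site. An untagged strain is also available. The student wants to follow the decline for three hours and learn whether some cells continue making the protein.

A degradation tag must leave enough starting signal for a decline to be seen. ASV fails this requirement in Streptococcus pyogenes, where it makes single-copy mNeonGreen almost invisible and the milder LDD ending is better for imaging over hours. Here, the growing cells already stand far above background. The student should keep ASV, the usual choice in E. coli. Changing to LDD, which is largely stable in this host, would only obscure the shutdown.

1. Grow the tagged, untagged and promoterless strains in the same low-autofluorescence defined medium. Keep illumination and exposure fixed, and avoid saturating the camera.
2. Split an exponential culture of each strain. Add 100 µg/mL spectinomycin to one portion and an equal volume of water to the other, and confirm that the antibiotic stops growth.
3. Measure fluorescence at treatment and about every 30 minutes for three hours. Subtract the corresponding promoterless signal. Use fresh fields for microscopy to limit bleaching.
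4. For the blocked cultures, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k, using only readings clearly above background. Similar values of k across time points support exponential decay. The untagged strain shows how much loss occurs without the tag.
5. In the main experiment, image cells during growth, at arrest and at least hourly afterward. A nongrowing cell that has completely stopped synthesis should retain about exp(−kt) of its starting signal, provided the decay rate is unchanged.
6. Check that assumption by repeating the translation block at arrest. Image treated and untreated portions at matching times, and compare their single-cell intensity distributions.

If the distributions fall together, there is no detectable continued synthesis. If the untreated culture retains a bright group that the blocked culture lacks, continued expression in those cells is the likely explanation. Bright cells found equally in both portions are better explained by leftover protein.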